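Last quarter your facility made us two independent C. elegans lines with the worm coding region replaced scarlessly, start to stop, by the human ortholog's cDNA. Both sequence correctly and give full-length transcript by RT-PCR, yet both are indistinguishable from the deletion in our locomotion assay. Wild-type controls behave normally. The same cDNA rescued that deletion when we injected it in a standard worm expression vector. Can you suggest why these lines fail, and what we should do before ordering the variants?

My best bet is that the lines make too little protein because the swap relies on the native 3' UTR and removed every intron. Standard worm vectors supply the unc-54 3' UTR and synthetic introns, and injected arrays carry many copies, so your rescue shows that the human protein works when plentiful. A plain human cDNA between the native promoter and UTR can give an RT-PCR band yet behave like a null, even when another single-copy design would rescue.

The next possibility is that the deleted introns held enhancers needed in the relevant neurons or muscle. Less likely, the human protein is weak enough to need overexpression.

Start with qPCR against wild type, using primers in a retained UTR, and a western alongside the array strain if you have an antibody. Low message supports poor expression, although normal message doesn't exclude poor translation or the wrong cells. To check those, knock in a fluorescent tag and compare with the tagged worm gene.

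Meanwhile, order one redesigned reference line: native promoter, GFP::T2A to report expression, cDNA and unc-54 3' UTR, with the selection cassette left downstream. The UTR alone may not be the fix, so start with the whole layout, unless your gene needs its native UTR regulation. Have the cDNA codon optimized with about three synthetic introns, the first near the start. Retain any large or conserved native intron that might carry an enhancer. If protein appears in the right cells but still doesn't rescue, use a single-copy insertion with your successful vector's promoter and UTR, or a stronger promoter, in the deletion background.

Hold the variants until the reference rescues well enough to reveal a partial loss, then build them all on that design.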